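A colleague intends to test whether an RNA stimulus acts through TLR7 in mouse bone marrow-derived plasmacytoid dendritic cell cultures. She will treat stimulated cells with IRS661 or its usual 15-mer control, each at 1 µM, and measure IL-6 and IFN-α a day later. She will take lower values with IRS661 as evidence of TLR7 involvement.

She should first compare vehicle, the 15-mer and a fully phosphorothioated IRS661 scramble at 1 µM, with and without RNA, keeping any transfection reagent in every well and reading both cytokines at 24 hours. The 15-mer itself induces IL-6 and some IFN-α, and it raises IL-6 responses to influenza or polyU while barely affecting their IFN-α responses. Her plan could therefore overstate inhibition. The scramble is the place to start, though it is not guaranteed to be inert. She should adopt it only if it matches vehicle in every comparison.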